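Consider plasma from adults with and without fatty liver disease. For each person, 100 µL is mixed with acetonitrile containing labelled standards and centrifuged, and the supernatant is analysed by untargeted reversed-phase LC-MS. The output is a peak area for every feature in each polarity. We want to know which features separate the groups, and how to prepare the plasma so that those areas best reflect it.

Start with what reaches the vial. Suppose a metabolite has total amount T, and a fraction b stays attached to protein during precipitation. Its peak area is roughly k × T × (1 − b), where k is the instrument response. A large b weakens the signal, and tube-to-tube variation in b adds scatter. Standards delivered in the solvent have not equilibrated with protein, so they may look fine regardless.

This model is plausible but unproven. It implies that b must be reduced before the pellet forms, and acid can loosen protein binding. Acid in the finished extract or mobile phase arrives after the loss, and cannot recover the signal.

The dose is empirical. The benefit appears at about 1% formic acid by volume, with weaker doses falling short and nothing further gained up to 5%. Adding volume a of an S% stock to sample volume V requires S × a / (V + a) = 1, so a = V / (S − 1). The procedure follows.

1. Add 11.1 µL of 10% aqueous formic acid to 100 µL of plasma.
2. Vortex for 30 seconds and rest on ice for a brief, fixed interval.
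3. Add four volumes of cold acetonitrile, about 445 µL, and vortex for 30 seconds.
4. Chill for 30 minutes, spin for 15 minutes at 16,000 × g and 4 °C, and recover the supernatant. Treat blanks and pools alike.

Signal should rise in both polarities, although precision improves mainly in positive mode. Test this on at least five replicates of a pool per preparation, computing 100 × standard deviation / mean for each feature. Proceed if areas rise, more features fall under 30% and 5%, and priority compounds persist, checking polar and acid-labile ones separately. Because b differs among metabolites, no single factor converts between preparations, so use one for everybody.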